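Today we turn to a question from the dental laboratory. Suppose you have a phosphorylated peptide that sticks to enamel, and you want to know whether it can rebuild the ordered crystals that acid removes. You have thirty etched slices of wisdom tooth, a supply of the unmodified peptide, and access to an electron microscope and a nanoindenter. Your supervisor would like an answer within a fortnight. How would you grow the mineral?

Most of you would mix a rich calcium phosphate buffer, add a trace of fluoride, and look after three days. You could easily find a jumble on every slice and blame the peptide. But a strongly supersaturated liquid can make mineral unaided, and that probably swamps whatever the surface is directing.

So slow the deposition down. Use artificial saliva at 37 °C, write down what it contains, change it each morning, and allow about six days. That choice matters more than any measurement afterward.

Include bare slices and slices with unmodified peptide. You want a medium in which those gain almost nothing, because growth on the others can then be credited to your coating. Break some slices open on day three and others on day six. Do aligned crystals continue from the old enamel? If so, confirm repair by dividing the hardness regained by the hardness lost to etching.

The precipitation explanation is an inference, so test it: warm each liquid for a day without enamel and watch for cloudiness or sediment.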